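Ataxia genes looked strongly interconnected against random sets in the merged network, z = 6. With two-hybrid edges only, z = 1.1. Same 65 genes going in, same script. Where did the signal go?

Most likely the signal sits in the literature-curated edges, where disease genes look interconnected partly because people have studied them together. However, the two-hybrid network may also be too sparse to detect real clustering, so z = 1.1 doesn't show that there is none. A third possibility is that the signal comes from pulldown data, which capture real complexes that two-hybrid misses, but inflate edge counts if every member is linked to every other.

First, count how many of the 65 have any two-hybrid edge, and print the observed and expected connections for both runs. Similar fold enrichment on a handful of edges points to low power. Check that identifiers map and that random sets come from the network being tested, matched to the genes actually present.

Next, rerun the merged network with random sets matched for degree, and ideally publication count. If z collapses, study bias or hubs explain much of it. If it holds, thin the merged network to the two-hybrid edge count a few hundred times. If z often falls near 1, sparsity is enough to explain the drop.

Finally, remove one evidence source at a time and see whether a single paper or complex supplies most of the connections. Enrichment that survives in systematic data such as BioPlex is worth reporting, using empirical p-values. Genes with shared functions tend to interact anyway, so before calling it specific to ataxia, compare with non-disease sets that have the same mix of Gene Ontology processes. If only curated edges support it, say so and try coexpression as independent evidence.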